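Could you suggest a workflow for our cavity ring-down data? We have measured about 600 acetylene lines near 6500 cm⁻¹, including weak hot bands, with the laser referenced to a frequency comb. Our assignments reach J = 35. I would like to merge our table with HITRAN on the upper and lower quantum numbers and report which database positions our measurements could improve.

A database record can have the right position, intensity and lower state but the wrong P/Q/R branch, and hence the wrong upper J. Your merge would then compare different transitions, creating discrepancies of up to tens of cm⁻¹ however good your comb is. Widespread mislabelling is known for one hydrogen cyanide isotopologue in one release, so measure the rate for acetylene first.

1. Trace the parent list through the reference codes, and set aside incomplete assignments.
2. Pair database and parent records on exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Leave branch, upper J and upper parity out of the match. Vary the tolerances to confirm unique pairs.
3. Count the conflicting upper labels. If they are negligible, merge as you intended.
4. Otherwise, find which trusted level with J′ = J″ − 1, J″ or J″ + 1 equals lower energy plus wavenumber. Correct branch and parity, saving the originals.
5. Merge your measurements on the repaired labels with no wavenumber window, so that poor positions remain visible.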